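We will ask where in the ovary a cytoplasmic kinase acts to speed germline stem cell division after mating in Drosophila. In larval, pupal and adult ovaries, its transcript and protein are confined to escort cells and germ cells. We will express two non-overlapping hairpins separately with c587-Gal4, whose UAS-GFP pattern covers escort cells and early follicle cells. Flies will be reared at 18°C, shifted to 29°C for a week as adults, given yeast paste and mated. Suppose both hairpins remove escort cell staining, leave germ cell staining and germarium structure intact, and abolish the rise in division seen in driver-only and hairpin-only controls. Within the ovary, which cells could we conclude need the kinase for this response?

Start with where the kinase is and where the hairpins will be made. The kinase is in escort cells and germ cells, while the driver covers escort cells and early follicle cells. The only ovarian population on both lists is the escort cells.

Could the follicle cells still be responsible? They receive the hairpin, but they have no detectable transcript or protein to lose. Nor is an earlier role in their precursors likely, because larval and pupal ovaries show the same restricted expression. Rearing at 18°C only reduces Gal4 activity, so some early knockdown is possible, but the intact germarium argues against a badly built niche.

Might the knockdown reach the germline? The retained germ cell staining says that it has not done so appreciably. An accidental target is also a poor explanation, since two non-overlapping hairpins would hardly share one. Warmth, yeast and mating all affect division, but the controls get the same treatment and still respond, which also clears the driver and hairpin insertions themselves.

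The knockdown flies could differ from controls outside the ovary, because this driver is not strictly ovarian, and mating signals travel through the nervous system and circulation. That would matter for a claim that no other tissue contributes. It does not supply a rival ovarian cell type, though, and nothing described points to the kinase acting elsewhere.

Notice also what the germ cell staining cannot tell us. Their kinase is insufficient to sustain the response in these flies, but it could still be necessary, since you never removed it.

I would conclude that, within the ovary, escort cells need the kinase for the mating-induced rise in stem cell division, with a germ cell requirement left untested. Given the results you suppose, I am fairly confident of that reading, and I would run the experiment as designed, without adding a follicle cell driver.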